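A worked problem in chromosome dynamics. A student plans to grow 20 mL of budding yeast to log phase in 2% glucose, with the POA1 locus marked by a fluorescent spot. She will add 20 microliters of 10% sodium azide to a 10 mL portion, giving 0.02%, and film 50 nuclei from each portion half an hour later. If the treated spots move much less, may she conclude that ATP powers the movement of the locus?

Mobility data arise by locating the spot in successive frames, typically every 0.5 seconds for a minute, and fitting its mean squared displacement to obtain an effective diffusion coefficient, K. Slowing is then 1 − K(treated)/K(control). This number reflects everything the treatment does to the cell.

For POA1 in glucose-grown budding yeast, the student's direct addition gives about twice the slowing of the same dose in fresh glucose medium after a sugar-free wash. The two procedures change internal pH very differently. That might account for the gap, or it might merely accompany differences in azide uptake or cell shrinkage. Either way, slowing alone does not prove that ATP powers the motion.

She should use direct addition in every replicate and give the control portion 20 microliters of water, matching density, timing and medium pH at about 5.8. Attributing a cause would require measuring ATP with luciferase, internal pH with calibrated pHluorin, and cell volume. For now, she should report that directly added azide slows the locus, and state her exact procedure.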